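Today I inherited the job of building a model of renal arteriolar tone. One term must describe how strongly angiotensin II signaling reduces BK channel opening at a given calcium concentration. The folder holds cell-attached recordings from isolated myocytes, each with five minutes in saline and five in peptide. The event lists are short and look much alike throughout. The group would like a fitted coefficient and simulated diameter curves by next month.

My coefficient needs a comparison at equal calcium, and these files cannot supply one. The peptide raises calcium, pushing BK open while its inhibitory signal pushes the other way. With so few starting events, I could fit zero even if inhibition were strong.

Could I equalize calcium with a chelator? That would leave still fewer openings. It might also silence cytosolic phospholipase A2, which needs calcium to supply arachidonic acid for the inhibitor 20-HETE, although that risk is an inference.

So I need new recordings with calcium held high. I will bathe cells in 1.8 mM calcium, apply 1 µM ionomycin until activity levels off, and then add 100 nM peptide without withdrawing ionomycin. From the mean number of open channels, NPo, my coefficient is 1 − NPo(peptide plus ionomycin)/NPo(ionomycin). Imaging must show no additional calcium rise, and vehicle runs will measure rundown.

This value applies to imposed high calcium. Its physiological size remains unknown, so I will simulate diameters across a range of coefficients.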